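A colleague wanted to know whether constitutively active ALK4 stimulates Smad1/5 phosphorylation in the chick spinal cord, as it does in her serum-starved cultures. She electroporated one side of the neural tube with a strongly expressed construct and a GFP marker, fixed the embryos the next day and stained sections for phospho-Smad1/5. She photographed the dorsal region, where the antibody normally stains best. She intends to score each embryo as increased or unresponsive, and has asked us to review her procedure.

The scoring needs a category for decreases. The dorsal neural tube already has strong BMP signaling, and excess ALK4 could reduce it by occupying a partner that BMP receptors need. Starved cultures have too little baseline to reveal this. She should proceed as follows.

1. List the shared components, particularly the type II receptors ACVR2A and ACVR2B, which remain at native levels.

2. Write observed signal = remaining endogenous signal + direct ALK4 output, and predict each term separately. This matters most. If the preferred substrates, Smad2 and Smad3, block direct output and type II receptors are limiting, staining should fall below normal.

3. Image dorsally for loss and in weakly stained ventral regions for gain. Map expression with GFP, and use the untreated side to confirm that staining worked. Knock down the native BMP type I receptors as a reference for loss.

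4. Co-express a shared type II receptor, and also express it alone. Recovery or overshoot with the pair, without ectopic signal from the partner alone, supports titration.

5. Deplete Smad2 and Smad3 with and without ALK4. A gain confined to the combination suggests substrate competition. Remove the proteins, because missense versions may still compete.

6. Repeat that combination with the BMP type I receptors knocked down. Persistent staining supports direct phosphorylation by ALK4.

7. Examine loss of native ALK4 before claiming that it normally restrains BMP signaling.

The evidence for this kind of suppression is limited and qualitative, so her own controls must establish whether it occurs in chick. Even a rescue leaves titration an inference, since extra partner could simply boost ALK4. Suppression is less likely with weak expression or abundant partner, and gain may dominate where Smad2 and Smad3 are scarce. She should assess each embryonic stage separately.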